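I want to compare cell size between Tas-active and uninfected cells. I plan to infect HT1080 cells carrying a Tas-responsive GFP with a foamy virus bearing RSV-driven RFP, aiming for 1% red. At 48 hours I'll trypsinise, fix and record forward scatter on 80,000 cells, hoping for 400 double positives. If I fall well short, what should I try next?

Your budget treats a downstream response as a likely sequel to infection. Whenever detection takes an additional step, only part of the real population gets through. Fungal geneticists meet this when they count matings as colonies: some mutants fuse normally but score poorly, probably because the fused cells fail to grow.

Your additional step is starting Tas from a weak internal promoter. Silent or defective genomes can make RFP without it, so a shortfall could send you troubleshooting a perfectly ordinary infection.

Try collecting more cells. You have assumed that half the red cells turn green, but even in this permissive line it is about a tenth at two days. Divide the events wanted by the red fraction times the active share: 400/(0.01 × 0.1) gives 400,000 cells. Confirm both fractions in a pilot. Tas-linked RFP would also suit your question, but its high overlap comes from leaving inactive infections unmarked, so don't expect it to supply extra active cells.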